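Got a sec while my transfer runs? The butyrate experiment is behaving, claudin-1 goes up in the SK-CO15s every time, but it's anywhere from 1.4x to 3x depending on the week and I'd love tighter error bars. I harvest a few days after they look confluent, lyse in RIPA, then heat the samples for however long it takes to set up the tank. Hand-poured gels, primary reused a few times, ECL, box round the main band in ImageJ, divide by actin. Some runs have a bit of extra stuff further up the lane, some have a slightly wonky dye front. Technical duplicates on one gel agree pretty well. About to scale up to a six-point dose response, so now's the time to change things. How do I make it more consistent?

I'd fix the heating first, since claudins can aggregate when hot, and that upper material may be signal missing from your box.

1. Split one lysate and compare 37°C for 30 minutes, 70°C for 10, and 95°C for 5 and 20, with fresh DTT. Adopt whichever gives the most monomer, and time it. Any upper bands that persist could be SDS-resistant oligomers, but count them only if they fall with claudin-1 knockdown.
2. Standardise seeding, passage range and days to treatment and harvest, because claudin-1 changes as monolayers mature.
3. Use fresh primary, normalise to total protein, and check linearity with a dilution series, as actin saturates easily.
4. Put all six doses, vehicle and a pooled reference on each gel, across at least three independent experiments.

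Before scaling up, rerun any saved unheated lysates together. If the spread persists, look to the cultures. The wonky front matters least.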